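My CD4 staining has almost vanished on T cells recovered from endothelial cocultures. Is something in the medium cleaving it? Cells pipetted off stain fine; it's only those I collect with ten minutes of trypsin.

It's almost certainly the trypsin. CD4 is trypsin sensitive, and ten minutes can remove the epitopes that common antibodies recognize. Your pipetted cells sat in the same medium and stain well, which clears the medium.

I would change the harvest:

- Collect the loose cells, rinse with PBS lacking calcium and magnesium, then add 2 to 5 mM EDTA in PBS for 5 to 10 minutes at 37°C and pipette firmly. This should release most bound T cells.
- If you need the whole monolayer, try Accutase for 3 to 5 minutes, after checking it against your full panel.
- If trypsin is unavoidable, use 0.05% for 1 to 2 minutes and quench promptly with serum. Alternatively, gate on CD3 positive, CD8 negative cells, provided those epitopes survive, or stain CD4 after overnight recovery if your readout allows it.

To confirm, split some pipetted cells and give them trypsin, EDTA or buffer alone for ten minutes. Only the trypsin tube should lose CD4. If adherent cells remain somewhat dim even with EDTA, they may have downregulated CD4 through activation.

Keep collecting the adherent fraction, since it is often enriched for activated and memory cells, and use CD45 to exclude endothelial cells. Treat other markers from the trypsinized samples cautiously too, particularly CD62L and chemokine receptors.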